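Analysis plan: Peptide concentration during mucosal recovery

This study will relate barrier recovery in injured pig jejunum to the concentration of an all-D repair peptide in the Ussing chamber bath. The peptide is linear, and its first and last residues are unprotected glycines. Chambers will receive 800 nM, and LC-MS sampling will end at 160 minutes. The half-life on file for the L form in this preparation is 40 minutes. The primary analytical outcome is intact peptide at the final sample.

We will not assume constant exposure, because terminal glycines are achiral and remain cleavable beside D-residues. Our working half-life will be 80 minutes, twice the L value. Survival, calculated as 2^(−t/half-life), is thus projected at 25%, or 200 nM, and calibrators will span 8 to 1,000 nM. Because the leading product may shift with D-substitution, we will track N-trimmed, C-trimmed and doubly trimmed fragments. Findings elsewhere are inconsistent, so the analyst must verify the working half-life with a preliminary time course before the main experiment.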